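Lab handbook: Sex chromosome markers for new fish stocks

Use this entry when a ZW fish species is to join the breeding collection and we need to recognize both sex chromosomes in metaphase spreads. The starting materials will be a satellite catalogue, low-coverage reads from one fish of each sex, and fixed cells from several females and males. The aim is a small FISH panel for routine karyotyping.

1. **Record each family's abundance and female/male ratio, adjusted for library size.** The ratio finds repeats concentrated on W and scarce elsewhere. However, it misses positional differences, can hide a W cluster behind shared autosomal copies, and can rank an autosomal polymorphism first. Our knowledge of each failure depends largely on one family in one frog, so the next steps check your species.

2. **Select the highest-ratio family and two or three highly or moderately abundant families near 1.** This choice matters most, because a panel selected by bias alone never tests the markers that the ratio misses. The proportions are a starting point, with no known optimum.

3. **Consider the most abundant families for those places.** They sometimes give dispersed signal or label every centromere, but they also separate X from Y in some bugs and an owl monkey species.

4. **Hybridize every probe to several fish of each sex, including the DNA donors.** This reveals whether an apparent sex bias comes from an autosomal array that varies among individuals. Extra sequencing is of uncertain benefit and cannot make a ratio show position.

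5. **Score the site and intensity of signals on Z and W.** Accept a probe only when the difference is consistent among fish, since routine karyotyping needs a dependable pattern.

6. **Queue the remaining biased families, with the most abundant in each direction first.** These can mark both sex chromosomes, with an additional site on some Z chromosomes. Follow them with rare families that have a ratio of at least 2 or lack male reads, which furnish W-exclusive probes in Megaleporinus macrocephalus.

7. **Allocate the remaining budget from the slides.** When only the biased probe works, proceed down that queue without discarding other families. When an unbiased probe works or the top family is autosomal, commit a substantial portion to highly and moderately abundant families at any ratio.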